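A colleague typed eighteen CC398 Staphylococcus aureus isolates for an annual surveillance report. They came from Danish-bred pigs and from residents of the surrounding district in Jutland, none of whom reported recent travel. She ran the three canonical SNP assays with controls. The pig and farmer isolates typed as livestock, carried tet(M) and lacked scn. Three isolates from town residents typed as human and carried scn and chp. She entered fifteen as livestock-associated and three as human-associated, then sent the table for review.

Her assignments are sound. The entries worth a moment's thought are the three human calls, because that result strictly means only that an isolate is outside the classic livestock clade. It misleads where another animal lineage circulates, as in China, where a regional pig-associated clade also types as human. Isolates with such a connection need a tree containing regional animal genomes, with attention to missing immune evasion genes and tet(L).

This collection comes from Danish pigs and local residents. The livestock CC398 that predominates there is the classic lineage, which is exactly what the assay detects. The remaining data agree with the calls. No pig isolate typed as human, the livestock isolates have the expected tet(M), and the three human calls came from people and retain immune evasion genes. Nothing points to an animal lineage being missed.

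There is no reason to request sequencing or to develop local markers for this report. The table should be approved as submitted, with fifteen livestock-associated and three human-associated isolates.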